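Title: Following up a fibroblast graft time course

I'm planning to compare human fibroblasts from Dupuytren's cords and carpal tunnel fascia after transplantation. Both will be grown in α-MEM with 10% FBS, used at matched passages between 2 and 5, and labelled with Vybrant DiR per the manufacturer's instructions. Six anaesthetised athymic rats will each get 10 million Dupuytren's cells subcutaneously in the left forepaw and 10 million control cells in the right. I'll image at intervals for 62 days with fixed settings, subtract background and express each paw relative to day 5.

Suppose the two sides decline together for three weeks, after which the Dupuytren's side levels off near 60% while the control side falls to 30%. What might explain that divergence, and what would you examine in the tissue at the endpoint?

DiR is a lipophilic near-infrared dye that lodges in cell membranes. It is shared between daughters at division, so total fluorescence mainly follows how much of the original labelled material remains at the site. Proliferation does not increase it, and it falls as cells leave or die and are cleared.

Could the label itself harm one population more? At recommended concentrations, these dyes generally have little effect on fibroblast survival or growth, and both populations receive the same treatment. Any labelling injury should also appear early, when the dye load is greatest. Your day 5 baseline removes the initial losses, and the curves then match for three weeks, so toxicity is a poor explanation for the later separation.

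The likeliest reading is that **the Dupuytren's cells persist better**. Both grafts initially lose cells through limited oxygen, poor anchorage and innate immune attack. As the injection wound resolves, control fibroblasts continue to be removed, whereas Dupuytren's cells may maintain a myofibroblast state, supported by TGF-β signalling and attachment to a stiff matrix, that resists apoptosis. Stronger adhesion could also reduce migration away from the site.

At the endpoint, I would section both paws and compare them blind, paired within each rat. First count human cells using a human-specific nuclear marker or Alu in situ hybridisation, with rat CD68 staining to distinguish dye taken up by macrophages. This converts the twofold fluorescence difference into an actual comparison of cell numbers. Co-stain human cells for α-smooth muscle actin, phospho-SMAD2/3, cleaved caspase-3 and Ki-67. Then assess matrix with trichrome or picrosirius red and collagen I and III staining, and vascularisation with CD31.

I would expect more human cells on the Dupuytren's side, with more of them actin-positive and embedded in dense collagen.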